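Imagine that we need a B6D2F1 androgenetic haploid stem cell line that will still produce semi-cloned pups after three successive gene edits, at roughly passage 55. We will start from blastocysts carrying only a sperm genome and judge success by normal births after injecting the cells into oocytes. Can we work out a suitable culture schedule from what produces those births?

Begin with the pup. The injected cell replaces a sperm, so it must supply paternal imprints, notably methylation at the H19 and IG differentially methylated regions (DMRs). The birth rate therefore reflects what the cell has retained over its entire time in culture.

Those marks are lost in 2i, and later transfer to serum-free a2i, which uses a Src inhibitor in place of the MEK inhibitor, restores global methylation without restoring the DMRs. Protection must therefore begin at derivation.

The obvious choice is serum a2i/LIF throughout. Its early passages are well methylated, but methylation and births subsequently fall, so it fails our passage 55 requirement. Serum-free N2B27 a2i/LIF maintains the marks, yet outgrowths started in it cannot be passaged. Each medium thus serves one stage, and they must be used in order. Serum might both help early passaging and wear away imprints, but neither role is proven, because the other ingredients differ too. It follows that we should exchange the whole recipe.

1. Use feeders, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF at every stage.
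2. Establish zona-free blastocysts in DMEM containing 15% fetal bovine serum, nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol.
3. After one or two passages, transfer for good to serum-free DMEM/F12 and Neurobasal containing N2, B27 and 2 mM GlutaMAX. Sort for haploids regularly.
4. Bisulfite-sequence both DMRs early and bank cells. Repeat about every ten passages.
5. Test again after each edit. A clone descends from one cell, and a minority have reduced H19 methylation even when the parent culture looks good. If methylation drops, return to the bank or try a highly methylated subclone.

This schedule holds both DMRs to about passage 60, which covers our target. We will start in serum, move early to N2B27, and carry only well-methylated clones into each new edit.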